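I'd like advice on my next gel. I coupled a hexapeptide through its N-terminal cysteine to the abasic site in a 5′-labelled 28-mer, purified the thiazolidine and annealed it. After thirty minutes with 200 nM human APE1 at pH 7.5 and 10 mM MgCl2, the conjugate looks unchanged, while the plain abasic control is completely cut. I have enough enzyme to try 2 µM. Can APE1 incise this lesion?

Change the buffer first, because even micromolar APE1 barely cuts such adducts in yours. Lowering magnesium matters most. Run 0.1 mM MgCl2 at pH 6.8 beside your current conditions, allowing for any EDTA in your stocks. Titrate enzyme at 30°C and follow adduct loss for 40 minutes against an enzyme-free control. Expect a slow reaction that saturates near 20 nM; beyond your plateau, add time.

Then repeat with a 3′ label. A fragment running slower than the plain abasic product shows that the cut DNA retains the peptide. Call the lesion resistant only if both buffers fail with excess enzyme and long incubation while the abasic control is cut.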